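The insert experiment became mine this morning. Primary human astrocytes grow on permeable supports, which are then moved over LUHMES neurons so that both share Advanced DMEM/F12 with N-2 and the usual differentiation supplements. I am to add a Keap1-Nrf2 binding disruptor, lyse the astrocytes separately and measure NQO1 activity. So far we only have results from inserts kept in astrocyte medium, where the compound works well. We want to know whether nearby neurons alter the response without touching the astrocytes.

First I must compare neuron-free inserts across astrocyte medium, our LUHMES medium and Neurobasal/B-27. Moving an insert changes its medium as well as its neighbours, and the Advanced DMEM/F12 formulation can elevate Nrf2 with no neurons, cAMP or GDNF around. Over neurons, I should expect the disruptor to look just like vehicle, and I could wrongly call that neuronal suppression.

I will keep seeding and timing as planned, dose with vehicle or 10 nM CDDO-Me as a reference, and assay about 30 hours later at a linear lysate dilution. Dividing each vehicle value by the astrocyte-medium vehicle shows how far the baseline moved. Dividing treated by matched vehicle shows how much response remains. A large shift with no response suggests saturation, and Nrf2 knockdown against a non-targeting control will tell me whether Nrf2 caused the shift.

In that case I will swap the base, with Neurobasal/B-27 as first choice, before trimming supplements or ordering more inserts. Its support is slim and comes from monocultures, so I still need to see proper differentiation and induction in the assembled wells.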